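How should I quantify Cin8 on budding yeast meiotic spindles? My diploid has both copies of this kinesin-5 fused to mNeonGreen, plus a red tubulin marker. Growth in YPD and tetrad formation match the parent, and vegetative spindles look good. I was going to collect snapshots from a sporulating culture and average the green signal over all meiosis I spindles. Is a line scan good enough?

A line scan works, once you know which stages your fusion leaves intact. Tetrads can't tell you, because defective spindles often complete division.

In fission yeast, motor fusions that pass your checks can act as partial mutants in meiosis I. Pkl1-3×GFP spindles, for example, assemble normally but go wrong in metaphase and anaphase. That doesn't establish the same for budding yeast, so test your strain before averaging possibly normal and abnormal stages together.

Make movies with and without the Cin8 tag in YPD mitosis, meiosis I and mitosis in the closest medium to sporulation conditions that still permits division. Image each minute until breakdown. Count signs of kinesin-5 loss, such as delayed pole separation and collapse. Then compare duration, length and velocity within assembly, metaphase and anaphase. Twenty cells per group will expose large shifts, though rare failures need more.

Keep only phases that match the parent. There, use sum projections and divide integrated green by integrated red, both background-subtracted. Try another tag for affected phases, and note that an impaired fusion may misreport native abundance.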